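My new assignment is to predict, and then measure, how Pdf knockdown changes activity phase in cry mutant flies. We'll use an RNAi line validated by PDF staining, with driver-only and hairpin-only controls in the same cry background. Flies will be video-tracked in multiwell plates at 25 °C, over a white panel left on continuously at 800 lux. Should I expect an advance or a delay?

Ineffective knockdown is the first thing anyone would ask about, and the staining covers that. I keep returning instead to the panel, a piece of measuring equipment that is also a stimulus. Its level may suit the camera, but if a treatment changes how animals respond to that stimulus, an equipment setting becomes part of the measured effect. Untreated animals need give no hint of it.

Removing CRY doesn't blind a fly. With Pdf also mutated, activity in constant light peaks ahead of cry controls under bright lamps and behind them under dim ones, while the controls hardly budge. So my best guess at 800 lux is an advance. It's only a guess, because the mechanism is unknown, RNAi may leave some peptide, and lux transfers poorly between lamp spectra. Still, I could end up crediting the knockdown with a direction that turning down the panel would reverse.

I need to find out whether the knockdown shares the double mutant's dependence on brightness. I'll film by infrared so that tracking stays comparable, and set the white light to about 30, 300 and 1,000 lux at the wells, noting lamp type and irradiance. Each level gets about 30 flies per genotype. I'll fit peaks on day two in case the rhythms fade, then bootstrap flies to see whether the gap from controls changes with intensity. I'll call it a general advance only if it is an advance at every level, and again in a second series.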